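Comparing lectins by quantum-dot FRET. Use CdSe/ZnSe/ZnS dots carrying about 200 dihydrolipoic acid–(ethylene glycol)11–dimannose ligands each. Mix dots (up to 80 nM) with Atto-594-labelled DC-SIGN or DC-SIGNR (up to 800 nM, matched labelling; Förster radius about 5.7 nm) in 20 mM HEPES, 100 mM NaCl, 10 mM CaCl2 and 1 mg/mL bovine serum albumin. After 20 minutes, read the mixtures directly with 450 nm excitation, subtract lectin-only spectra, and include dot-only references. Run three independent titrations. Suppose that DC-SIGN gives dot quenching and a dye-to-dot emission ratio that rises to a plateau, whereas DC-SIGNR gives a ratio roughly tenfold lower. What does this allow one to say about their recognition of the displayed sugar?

Let's ask what could separate these two signals besides sugar binding. The dots, buffer and labelling are matched, and lectin-only subtraction removes direct dye excitation. Could mere proximity contribute? At 800 nM, lectins are roughly 130 nm apart, against a 5.7 nm Förster radius, so we expect negligible transfer. Reabsorption of dot emission is modest and similar for both.

Sticking needn't cancel, since the proteins have different surfaces. But it would have to be strong, saturable and selective for DC-SIGN, despite a dense ethylene glycol coat and excess albumin. That is unlikely, and mannose competition would readily confirm it.

Geometry needn't cancel either, because bound DC-SIGNR might hold its dyes farther away. A tenfold loss would need at least about 50% more distance, which is a lot for closely related, similarly labelled proteins, though smaller differences could affect the exact ratio.

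We can therefore conclude that DC-SIGN binds this multivalent dimannose display much more effectively than DC-SIGNR does under these conditions, consistent with different arrangements of their binding sites. We shouldn't translate the tenfold signal difference into a tenfold affinity difference, or say that DC-SIGNR cannot recognize the sugar.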